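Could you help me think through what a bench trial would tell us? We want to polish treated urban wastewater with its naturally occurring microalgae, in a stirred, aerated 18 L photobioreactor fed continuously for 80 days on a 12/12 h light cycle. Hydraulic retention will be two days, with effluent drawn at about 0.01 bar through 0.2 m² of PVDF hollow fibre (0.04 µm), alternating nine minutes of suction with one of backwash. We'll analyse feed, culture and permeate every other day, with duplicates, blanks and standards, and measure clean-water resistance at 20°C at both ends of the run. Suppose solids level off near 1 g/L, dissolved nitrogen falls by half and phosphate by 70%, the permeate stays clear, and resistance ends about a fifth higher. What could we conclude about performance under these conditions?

You could conclude that, at bench scale and a two-day retention time, the system sustains a native algal community, removes about half the dissolved nitrogen and 70% of the phosphate, and produces clear effluent with modest fouling over 80 days.

The run covers about 40 hydraulic retention times, so sustained removal cannot be explained by dilution of the starting contents. A 0.04 µm membrane retains cells but passes dissolved nutrient ions, so the decreases reflect processes in the reactor, which your culture and permeate comparison should confirm. Those may include bacterial activity, ammonia stripping and phosphate precipitation alongside algal uptake. The split doesn't change the treatment achieved, so report it as removal by the whole system.

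Measuring clean-water resistance at the same temperature excludes a viscosity effect, making the 20% rise a fair measure of accumulated fouling. Your throughput of 9 L a day corresponds to a net flux of roughly 1.9 L/m²/h. That is gentle operation, consistent with little fouling at 1 g/L solids and frequent backwashing, and you should quote it with the result.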